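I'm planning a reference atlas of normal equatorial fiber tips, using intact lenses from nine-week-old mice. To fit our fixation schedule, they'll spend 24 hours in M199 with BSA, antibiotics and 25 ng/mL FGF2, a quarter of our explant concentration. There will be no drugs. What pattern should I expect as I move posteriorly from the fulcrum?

Your holding step contains an active signal, at a level scaled down from a recipe for inducing change. A fraction of such a dose can still be well above what the tissue needs. And when every specimen is shifted alike, the result looks reassuringly consistent and passes for normal anatomy.

A fresh lens has smooth hexagonal bases on its youngest fibers, followed by slightly older fibers that extend lamellipodia posteriorly. At 25 ng/mL, expect those lamellipodia to be reduced or missing, and the tips to be more crowded. Your atlas would understate a real difference between zones.

An intact mouse lens needs only about 1 ng/mL FGF2 for a day's maintenance, so explant recipes are a poor starting point. If you must hold the lenses, use 10 µL of 1 µg/mL stock per 10 mL. Don't leave it out, or you'll get extra protrusions and deformed packing. Even the low dose may trim normal lamellipodia, so fix some lenses straight after dissection, let those define normal, and include cultured ones only where they match, zone by zone.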